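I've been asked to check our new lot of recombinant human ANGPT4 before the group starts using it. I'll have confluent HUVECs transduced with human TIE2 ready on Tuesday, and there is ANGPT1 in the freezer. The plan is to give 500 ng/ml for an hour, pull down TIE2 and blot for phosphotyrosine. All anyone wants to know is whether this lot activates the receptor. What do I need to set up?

First, can I trust a blot to answer this? It can mislead with mouse Angpt4, which gives a low signal in these cells while still activating TIE2 at cell-cell junctions. For that protein, I'd image the junctional ratio of phosphorylated to total TIE2 before calling a lot inactive.

But this vial holds human ANGPT4, which shows up clearly on the ordinary blot. It does bind TIE2 as weakly as the mouse protein, but that doesn't stop it from giving a good band. I have no reason to book the confocal.

1. I'll set up matched confluent dishes for no ligand, ANGPT1 and the new lot. The first gives me the baseline, and the second tells me whether the cells and reagents work.
2. I'll add each ligand at 500 ng/ml for one hour, staggering the dishes so that they all get the same exposure.
3. I'll rinse with cold PBS and lyse on ice with protease and phosphatase inhibitors, including orthovanadate to preserve phosphotyrosine.
4. After clearing the lysates, I'll immunoprecipitate TIE2 from equal amounts of protein.
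5. I'll run the precipitates on one gel, transfer them, block with BSA and probe for phosphotyrosine. Then I'll probe for total TIE2, so that uneven recovery doesn't pass for a difference in activation.
6. Using unsaturated exposures, I'll divide each phosphotyrosine band by its total TIE2 band and compare the result with the untreated lane.
7. I'll repeat this with independent cultures.

If ANGPT1 fails, I'll fix the assay before judging the lot. If ANGPT1 works and the new lot gives the clear increase expected of human ANGPT4, that answers the question. I'm going ahead with the blot as planned, and I'll release the lot on that result.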